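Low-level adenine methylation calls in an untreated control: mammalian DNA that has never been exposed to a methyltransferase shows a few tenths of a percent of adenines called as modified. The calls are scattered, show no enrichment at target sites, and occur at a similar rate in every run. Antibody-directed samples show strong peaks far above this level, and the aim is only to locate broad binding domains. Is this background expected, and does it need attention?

Yes, this background is expected, and it needs no correction for locating broad domains. Mammalian DNA carries little if any genuine m6A, so these calls are almost entirely false positives from the modification caller. A few tenths of a percent is ordinary, and a scattered, reproducible pattern with no enrichment at targets is just what a good negative control should show.

Keep the same model and probability threshold across samples, and calculate the fraction of adenines called modified in each bin, so that coverage and AT content don't create apparent peaks. Bins of 10 to 100 kb suit most broad domains, with larger ones helping at low coverage. Tightening the threshold just to clean up the control would sacrifice real signal for little gain.

If you have an IgG or free-enzyme sample, use it as the reference for enrichment, because it captures preferential labelling of open chromatin, which untreated DNA cannot show. The caller's background would mainly matter if you later scored weak sites or individual molecules, where a few false calls can change a classification. For now, report the control rate in your methods and go ahead with calling domains.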